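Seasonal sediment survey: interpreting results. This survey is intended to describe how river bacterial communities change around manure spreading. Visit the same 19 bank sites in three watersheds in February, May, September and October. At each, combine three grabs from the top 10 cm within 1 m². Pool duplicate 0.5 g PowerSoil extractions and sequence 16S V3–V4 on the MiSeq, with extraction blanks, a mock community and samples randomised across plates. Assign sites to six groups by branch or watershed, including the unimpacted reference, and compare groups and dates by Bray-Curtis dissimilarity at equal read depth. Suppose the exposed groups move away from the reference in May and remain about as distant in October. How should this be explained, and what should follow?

Let's follow the DNA. Runoff delivers bacteria and nutrients, some of which wash downstream while the rest settle. We then mix 10 cm of sediment, diluting fresh deposits with older material, and extract DNA from living, dormant and dead cells, leaving some tough spores behind. Sequencing turns this into proportions. Could dead manure bacteria sustain the signal? They would need to remain a sizeable share of reads for five months in densely populated sediment. That is less likely than altered residents or continuing inputs, and we can check which taxa drive the distance.

Next we group the sites. Neighbours may differ, but we revisit the same places, so fixed differences are already present in February. They cannot readily create a May shift across several exposed groups.

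Finally we calculate a distance, which grows whichever side moves. Seasonal change peculiar to the reference could matter, so we compare each site with its own February sample.

Provided the exposed sites moved, we have a sustained compositional shift consistent with manure influence, with no return by October. That does not establish that one spreading caused lasting change. We should check spreading records, rainfall, nutrients and faecal markers, then sample through the following February to distinguish repeated input, seasonal recovery and persistence.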